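When fitting a linear atomic cluster expansion (ACE) potential to a molecule, it is natural to subtract the mean training energy, especially if no bonds will break. Test errors encourage this: mean-referenced and force-only fits score slightly better than fits referenced to isolated atoms. Yet they extrapolate worse.

With 500 K rMD17 training data, lowering azobenzene's C–N–N–C dihedral from 180° beyond the training range makes mean-referenced ACE predict an unphysical energy drop, although no atoms separate. With isolated-atom references, ACE extrapolates sensibly much further, somewhat overestimating the DFT energy. Along ethanol's O–H stretch, only the isolated-atom ACE fit agrees qualitatively with DFT.

The one-body term causes this difference from the mean-referenced fit, but how it acts isn't established. Isolated-atom terms give the correct energy for fully separated atoms by construction. That limit, combined with explicit body ordering and regularization, may explain the sensible stretch, although any large energy offset might reshape a regularized fit similarly. Why the torsion improves is unknown.

For ACE models that will leave their training range, do the following.

1. Compute each element's isolated-atom energy E0(Z) with the same electronic structure settings as the training data.
2. Fix the one-body terms to E0(Z), and fit energies and forces together. The energy target is E_total − Σ_Z N_Z E0(Z), where N_Z counts atoms of element Z. Centering these targets would undo the choice.
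3. Regularize slightly more strongly than the setting that minimizes force error. On the ethanol stretch, this gives much smoother extrapolation for somewhat higher force error. A penalty λ‖Γc‖² on the coefficients c works, with diagonal Γ estimating each basis function's pth derivative.

The benefit is qualitative and is known for these two coordinates in single-molecule fits. Start with this recipe in similar systems, but don't assume it protects other torsions, flexible molecules, multi-molecule datasets or other body-ordered models. Don't assume it stabilizes hot dynamics either, where ACE can still fall into holes in the surface. In GAP, a kernel model without explicit body ordering, isolated-atom references make essentially no difference to the O–H curve. ANI and sGDML models already extrapolate smoothly along the azobenzene torsion. Mean-centering remains reasonable for pure interpolation.

Before relying on a fit, compare it with about ten reference calculations along a relevant torsion or stretch extending beyond the training range. If it fails, add training data there and check a fresh scan.

When an ACE model must extrapolate, fix its one-body terms to isolated-atom energies and accept the slightly higher test error, even if no bonds will break.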